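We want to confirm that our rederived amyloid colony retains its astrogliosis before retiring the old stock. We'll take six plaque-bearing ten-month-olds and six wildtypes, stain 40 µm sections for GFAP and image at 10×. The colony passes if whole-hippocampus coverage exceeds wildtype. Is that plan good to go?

Your criterion asks a grand total to reveal a localised response, and everything else in that total can smother or counteract it. Effective doses of a carbon monoxide-releasing drug can leave tissue readings apparently unchanged, probably because the body's own supply dominates the assay.

Here, astrocytes away from plaques supply the background, and they may lose GFAP. Coverage can come out below wildtype even with pronounced focal astrogliosis, so you could reject a sound colony. Other labs' experience varies, so test for this.

Filter the same thresholded mask for objects of 1400 µm² or more, confirming beforehand on pilot images that this selects clusters. Base your pass criterion on that clustered coverage, and report it alongside total coverage for each subregion, as the two can diverge.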